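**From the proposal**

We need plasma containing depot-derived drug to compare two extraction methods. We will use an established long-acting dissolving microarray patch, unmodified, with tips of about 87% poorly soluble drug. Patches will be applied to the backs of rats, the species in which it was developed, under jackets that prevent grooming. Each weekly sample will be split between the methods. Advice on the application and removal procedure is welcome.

**Colleague's comments**

Swallowing drug licked from the site would be the usual objection, but the jackets prevent it.

Choosing when to stop a gradual process does raise a question, because a limit fitted to quick responders makes slower ones look unresponsive. Bacteria surviving beside a meropenem disk, for example, can be invisible overnight and evident at 40 hours. For patches like these, the trouble comes on moving to living minipigs, where tips can take days to dissolve and the rodent schedule leaves almost nothing behind.

It takes a slower recipient to produce that error, however, and you are keeping both the patch and its original species. In thin rat skin, a day is enough for this formulation to establish a lasting depot. Apply the patches in the normal way, remove them at 24 hours and collect your weekly samples.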